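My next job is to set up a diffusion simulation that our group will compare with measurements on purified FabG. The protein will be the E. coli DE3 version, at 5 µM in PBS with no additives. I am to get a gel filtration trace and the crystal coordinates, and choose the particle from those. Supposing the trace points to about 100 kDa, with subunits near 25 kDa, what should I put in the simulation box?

Most people would divide 100 by 25, see four chains in the crystal, and load that tetramer. I would be simulating the wrong particle. Unreduced DE3 FabG gives just that sort of trace while consisting mostly of hexamers, around 150 kDa.

First I need the actual construct sequence, because the hexamer relies on a disulfide that requires Cys167. I'll ask for two 10 µg SDS-PAGE lanes, one with β-mercaptoethanol and one without, to see whether a high band vanishes on reduction.

That gel won't count subunits in the intact particle. For that I need mass photometry near 100 nM and native mass spectra at, say, 0.15, 5 and 40 µM, each with and without DTT.

Could I keep the tetramer as a hydrodynamic stand-in? A similar radius is only one possible explanation for the elution, so I can't build on it. The hexamer's subunit arrangement is unresolved too. Reducing the sample would give me a concentration-dependent mix of dimers and tetramers.

I'll request the masses first, and simulate the crystal tetramer only for conditions where they show it is present.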